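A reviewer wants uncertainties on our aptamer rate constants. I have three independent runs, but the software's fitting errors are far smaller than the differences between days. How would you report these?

Report the mean and standard deviation across your three independent runs. The mismatch is normal: fitting errors describe how tightly one dataset constrains the model, and treat thousands of correlated points as independent. They miss daily differences in concentration, surface and aptamer folding.

1. Fit each run separately, globally across its concentrations, using the same model and processing.

2. Give ka and kd as mean ± SD with n = 3, rounding the SD to one or two significant figures and the mean to match. If values differ by more than about twofold, use the geometric mean and geometric SD factor.

3. Calculate KD within each run, then summarise those three values the same way. This preserves any correlation between the rates, although the arithmetic mean may differ slightly from the ratio of the mean rates.

4. Put the individual values and their fitting errors in the supplement, with overlaid fits and residuals. State what was made afresh for each run.

If the reviewer wants 95% confidence intervals, use the mean ± 4.30 times the standard error, preferably calculated on logarithms and converted back. Expect wide intervals with three runs.

Before submitting, check which constant varies. Scatter mainly in ka suggests differences in active analyte concentration, including folding if the aptamer is in solution. If kd also moves, look at temperature, magnesium, drift and rebinding on denser surfaces.

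For the methods, you could write: "Rate constants are the mean ± SD of three independent experiments, each fitted globally. Fitting errors were smaller than the variation between experiments and are listed in the supplement."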